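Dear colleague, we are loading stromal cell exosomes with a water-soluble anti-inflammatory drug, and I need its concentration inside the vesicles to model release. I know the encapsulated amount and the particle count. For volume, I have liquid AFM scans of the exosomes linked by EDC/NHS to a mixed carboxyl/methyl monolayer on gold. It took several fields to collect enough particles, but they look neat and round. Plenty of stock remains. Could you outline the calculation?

Please remeasure the volumes first. That surface can give diameters about half the real ones, possibly by rupturing vesicles or selecting small ones. This would overstate your concentration at least eightfold, and correcting for flattening would not help. Roundness is no reassurance, since fragments look round, and your sparse fields are a warning.

1. Change to poly-L-lysine/glutaraldehyde on mica, which tends to capture more exosomes and preserve their height better. Cover freshly cleaved mica with 100–200 µL of 0.01% (w/v) poly-L-lysine, followed by 100–200 µL of 0.2% glutaraldehyde in water, and finally about 15 µL of exosomes in amine-free buffer. Incubate each for 30 minutes and rinse thoroughly with PBS at pH 7.2.
2. Scan under PBS within a day, in tapping mode, with a cantilever near 0.1 N/m.
3. Record height H and width at half height W for about 100 particles. For rounded particles much taller than the tip radius r, use D = W cos θ − 2r(1 − sin θ), with θ the tip half-angle.
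4. Obtain each suspension diameter as d = (D²H)^(1/3), and plot H/D against d. A negative slope shows that larger vesicles flatten more. Ratios near 0.6–0.7 are ordinary and describe the immobilized shape.
5. Compare d with electron microscopy of the same stock, or with light scattering, which overweights large particles. Missing large vesicles suggest rupture or selective capture, while normal heights with excessive widths suggest aggregation. If the checks fail, try another surface and keep whichever agrees better. The evidence favoring mica is narrow, and fully carboxylated or PEG-coated gold may behave differently.
6. Calculate each interior volume as π(d − 2t)³/6, taking membrane thickness t as about 5 nm. Average these volumes, multiply by the particle count, and divide the encapsulated amount by that total, assuming the drug stays in the aqueous interior.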